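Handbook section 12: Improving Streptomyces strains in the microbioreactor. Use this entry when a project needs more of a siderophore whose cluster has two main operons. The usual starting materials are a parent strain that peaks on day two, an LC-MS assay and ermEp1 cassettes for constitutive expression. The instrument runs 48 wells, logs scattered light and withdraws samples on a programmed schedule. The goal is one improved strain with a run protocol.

Do not reuse the parent's two-day program. With ermEp1 derivatives, production can begin roughly half a day later and continue for days longer, so a good clone may look poor at 48 h.

1. Randomize both promoters together, keeping the −10 and −35 boxes intact, in a host that tolerates the product. Output depends on how the pair works together.

2. Screen about a hundred clones at around 90 h, with the parent on every plate. This gives late producers time to show themselves. Expect many blanks and few improvements.

3. Follow the parent and chosen clones in triplicate every 12 h for at least 96 h, with extra withdrawals between 12 and 30 h. Measure every congener and sacrifice wells for dry biomass, because growth and product composition can also shift.

4. Record onset as the span from the last negative sample to the first positive one, since sampling cannot locate it more exactly. Run each strain to its plateau and set its harvest there. Some keep accumulating product after others begin losing it.

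5. Fuse each native and synthetic promoter to a reporter, and assay it in the same host and medium at those times. Calculate (sample activity − promoterless activity) / dry biomass to correct for background and growth. Read onset, duration and strength separately, because high activity on day two says little about the first hours. Check RNA to confirm expression within the cluster.

6. Choose by product, including single replacements as controls for balance. Two strong promoters can favor a minor congener while reducing the total, so one strong and one near-native promoter may serve better.

The evidence for the delay is narrow, and late transcription is its likely but unproven cause. Screening may itself favor late promoters if the product inhibits growth. Steps 3 to 5 show what holds for your strain.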